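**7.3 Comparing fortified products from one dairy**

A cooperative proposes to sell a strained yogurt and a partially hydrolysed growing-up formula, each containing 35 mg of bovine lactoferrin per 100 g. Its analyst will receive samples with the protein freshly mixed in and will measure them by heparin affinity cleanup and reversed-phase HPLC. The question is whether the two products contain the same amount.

Each reported value arises from three operations: extraction from the food, capture on heparin, and comparison of a peak with external standards. Protein lost in the first two goes uncounted. Yogurt gives good recovery after one extraction in pH 8 phosphate, whereas some partially hydrolysed formulas yield only about half their added lactoferrin. Equally fortified products then appear unequal.

Because laboratories obtain differing results with hydrolysed formula, the analyst establishes recovery for each product. Three portions are analysed as received and three after a further addition of 35 mg/100 g, all extracted twice in 200 mM phosphate, pH 8, at 40°C.

Recovery (%) = 100 × (mean with addition − mean without) ÷ amount added.

A product returning 90–110% stays on this procedure, as the yogurt should. Lower recovery calls for a different extractant, which largely prevents the loss. It consists of 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, set to pH 6.0 with phosphoric acid. If the formula returns less than 90%, the analyst extracts fresh portions twice in this buffer and compares that value with the yogurt's.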